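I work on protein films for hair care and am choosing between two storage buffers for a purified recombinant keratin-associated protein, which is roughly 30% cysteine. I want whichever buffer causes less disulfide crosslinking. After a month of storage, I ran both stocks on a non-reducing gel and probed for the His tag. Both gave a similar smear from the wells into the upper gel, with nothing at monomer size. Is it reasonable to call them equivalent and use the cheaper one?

Calling them equivalent would mistake a saturated readout for equal crosslinking. One disulfide is enough to keep a chain in that smear, so a stock with several bonds per chain can look just like a stock with barely any to spare. Reducing both completely would lose the distinction too. You need to see how readily each comes apart, since chains with fewer attachments should escape at lower reductant doses.

Start by sampling both stocks into reductant-free buffer containing 100 mM N-ethylmaleimide, so that free thiols do not form new bonds during handling. Bring them to the same pH, buffer composition and protein concentration. If blocked samples already show a measurable mix of monomer and oligomer, you can simply compare those.

If they do not, prepare five aliquots of each in SDS loading buffer, with final β-mercaptoethanol at 0, 1, 4, 10 and 30%. Work in a fume hood. I cannot vouch for that exact spacing, but keep the upper end. Although 4% is about 0.57 M and reduces most proteins completely, it may do only part of the job on yours. Time the additions evenly and heat every tube alike, for instance at 98°C for ten minutes.

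Run the two stocks next to each other at each level. With a ladder and a reductant-free blank, that takes twelve lanes. Use the blank to separate the 0% pair from the rest, as reductant spreads sideways. If space is tight, postpone replicates before dropping middle doses.

Blot the entire gel without trimming the wells. In each lane, divide oligomer by the sum of monomer, dimer and oligomer. Monomer should grow as oligomer shrinks, and the ranking of the buffers should agree wherever mixtures appear. Trust the 30% lanes as a measure of total protein only if the smear disappears.

Finally, pick a level where your reference buffer gives both forms clearly, and retest independently prepared stocks there. The stock that consistently dissociates more easily is probably less crosslinked, although this assay does not count bonds.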